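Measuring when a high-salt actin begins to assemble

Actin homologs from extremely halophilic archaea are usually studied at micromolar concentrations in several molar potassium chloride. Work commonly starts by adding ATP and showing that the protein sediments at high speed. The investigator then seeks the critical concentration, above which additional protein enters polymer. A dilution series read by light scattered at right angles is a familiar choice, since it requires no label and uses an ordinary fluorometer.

Sedimentable polymer may nevertheless produce no optical signal under these conditions, and waiting longer may not help. Crowding can reveal it. Try the most concentrated sample with and without about 17.6% PEG 8000, using ADP as a negative control. Where PEG is required, add it to every dilution and blank, and measure endpoints after three hours at 37 °C. The concentration at which corrected intensity starts climbing linearly is the apparent critical concentration. It can closely match PEG-free pelleting, but experience is limited to one protein, so verify the agreement yourself.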